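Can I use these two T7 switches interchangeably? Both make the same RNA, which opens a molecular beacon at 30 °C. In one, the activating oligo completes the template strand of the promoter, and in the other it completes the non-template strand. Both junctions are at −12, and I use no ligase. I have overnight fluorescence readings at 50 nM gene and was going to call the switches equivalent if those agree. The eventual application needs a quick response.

Calling them equivalent from overnight readings would confuse beacon capacity with transcription speed. Once every beacon is open, a slow switch looks just like a fast one.

Choose the switch whose activator completes the template strand. Its non-template strand is unbroken, and it should run close to an intact promoter. Your other switch has a non-template nick, so expect it to take around twice as long. Save it for intentional delays.

To confirm this, give each gene at least equimolar activator and record fluorescence from the moment you add enzyme. Include an intact promoter encoding the same RNA and wells without activator, all using one polymerase batch. Compare early slopes, onset delays and half-response times, trying DNA up to about 100 nM and polymerase at 1–4 U/µL. Don't assume annealing failed merely because the non-template version trails.

The factor of two comes from limited, indirect evidence, so use your own curves for exact timing, especially if you change the temperature or move the junction.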